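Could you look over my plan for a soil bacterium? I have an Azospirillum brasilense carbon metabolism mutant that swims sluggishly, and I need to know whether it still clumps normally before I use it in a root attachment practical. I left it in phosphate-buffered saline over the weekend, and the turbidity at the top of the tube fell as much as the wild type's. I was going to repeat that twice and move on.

Vary the liquid and the reading time before adding repeats. In Campylobacter jejuni, a partial clumping defect can be invisible in saline buffer and plain Mueller-Hinton broth, yet appear in that broth with 0.002% Tween-20 at 24 hours. By 48 hours, the mutant can catch up. The evidence is limited even there, and Azospirillum also clumps through surface polysaccharides, so treat this as a pilot.

Suspend each strain in buffer, a suitable broth, and that broth with Tween-20, using 10 µL of 1% stock per 5 mL. Include independent mutant clones and an aflagellate strain to learn whether flagella matter here. Set up triplicate 5 mL glass tubes at an OD600 of 1.0 and leave them still at room temperature. Read the top 1 mL at 0, 24 and 48 hours, and calculate 100 × (initial OD − later OD) / initial OD.

If clearing finishes within a day, sample separate tubes earlier. Repeat your chosen conditions with fresh cultures, report every medium, and examine the flagella directly before calling them normal.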